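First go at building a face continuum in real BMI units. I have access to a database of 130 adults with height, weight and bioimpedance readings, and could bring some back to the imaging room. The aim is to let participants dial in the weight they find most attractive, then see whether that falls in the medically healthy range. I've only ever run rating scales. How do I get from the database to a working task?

The usual route is to average a lighter and a heavier group of faces, then apply the shape difference to individual faces. Because you know each group's mean BMI, the transform comes in real units. WebMorph and Psychomorph both do this for free.

You need frontal photographs with neutral expressions, hair back, and consistent lighting and camera distance. Recall people whose images fall short, matching the original setup, and reweigh them that day. Check that consent covers showing altered faces. Then place landmarks with the standard template and align on the pupils.

Within each sex, average the 10 to 15 lightest and heaviest people, matching the groups for age, height and ethnicity. Use bioimpedance to exclude anyone heavy mainly through muscle. If the groups average BMI 19 and 28, each BMI unit is one ninth of the shape difference, so taking someone from 22 to 25 needs a 33% transform. Change shape only, so skin colour stays constant.

Choose about 10 to 15 base faces per sex with middling BMIs, and generate each from about 16 to 30 in half-unit steps. The range must extend beyond 18.5 to 25 on both sides, or you guarantee a healthy answer. Inspect the extremes for distortion. If participants might recognise people, use composites of three faces as bases, with their mean BMI.

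In PsychoPy, or jsPsych for online testing, let mouse movement step through the images and a click confirm. Hide the scale, randomise the starting frame and direction, and save face, frame and BMI. Around 40 to 60 participants is a sensible start. Compare their mean setting and its confidence interval with the healthy range, and report the proportion outside it.

Preferred weight can depend on format. Women may set young men's faces roughly 1.5 BMI units heavier in 3D front and half-profile views than in frontal photographs, enough to change your conclusion near a healthy boundary. That may not hold for other faces, and neither format is known to match real life better. If your imaging room has a 3D scanner, consider recalling your prototype and base models for scans, then comparing the same participants' settings for both formats in randomised blocks.

Pilot with five people first, checking that both extremes save correctly and responses don't pile up at either end. Describe the results as BMI equivalents, since the transform assumes everyone's face gains weight in the same linear way, and state which format they apply to.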